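A stained transwell membrane shows the cells that crawled through its pores and stayed attached underneath. In long assays, others drop into the well and are thrown away. Treatments change how many drop, so the stained count can misrank their effects on migration.

In milk analysis, fluorinated pollutants captured on amine-coated magnetic particles come off in plain acetone, probably because the binding is partly hydrophobic. Discard an acetone wash and the final extract can be nearly empty. In each case, how the target is held determines how much reaches the measurement.

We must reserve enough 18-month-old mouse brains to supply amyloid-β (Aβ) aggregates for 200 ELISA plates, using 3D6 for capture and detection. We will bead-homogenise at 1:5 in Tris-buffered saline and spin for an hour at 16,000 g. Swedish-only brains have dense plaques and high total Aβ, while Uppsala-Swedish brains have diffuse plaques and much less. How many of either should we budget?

The pellet is this plan's discarded well or wash, and the share of Aβ entering it need not be equal between lines. Dense cores should mostly sediment. A budget scaled to total Aβ would therefore overvalue Swedish-only brains relative to the others, and could waste aged animals.

Expect Uppsala-Swedish tissue to go further at this force. Its rapidly aggregating Aβ forms loose deposits that probably break into suspension during homogenisation. The evidence is slight and supplies no conversion factor, so pilot both lines. For each brain, multiply supernatant volume by the dilution factor that reaches your target signal. Divide the working volume needed for 200 plates by that yield, round up and allow for repeats. Confirm that the signal survives freezing before relying on one batch. Fix the spin before reserving animals, because a move to 100,000 g would favour Swedish-only tissue and require a new calculation.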